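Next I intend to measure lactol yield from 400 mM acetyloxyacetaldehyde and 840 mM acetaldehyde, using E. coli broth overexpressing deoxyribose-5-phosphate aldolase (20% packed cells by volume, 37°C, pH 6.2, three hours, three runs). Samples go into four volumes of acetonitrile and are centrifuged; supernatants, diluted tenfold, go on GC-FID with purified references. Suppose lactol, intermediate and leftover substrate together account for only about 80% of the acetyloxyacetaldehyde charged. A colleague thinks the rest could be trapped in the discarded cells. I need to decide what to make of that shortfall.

The missing 20% corresponds to 80 mM in the reaction. Could the pellet hold that much? Cells occupy 20% of the sample, but at most about 4% of the mixture after adding four volumes of acetonitrile. That solvent disrupts membranes and precipitates protein, and these small, polar compounds should distribute through the liquid inside and outside the cells. Since I measure supernatant concentration and scale to the whole volume, discarding liquid of the same concentration with the pellet loses nothing from the calculation. To hide a fifth of the material, the pellet would have to concentrate it roughly sixfold over the supernatant, which is implausible in 80% acetonitrile.

Covalent binding of aldehyde to protein is possible, but capacity is limited. This much biomass supplies roughly 30 g/L of protein, or around 10–20 mM lysine. Acetaldehyde competes for those groups, and simple imines are reversible, so binding could explain only a small part of 80 mM.

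Meanwhile, a reactive aldehyde ester has spent three hours at 37°C with cellular enzymes. Ester hydrolysis, reduction or oxidation, other aldol additions and oligomerisation can all give compounds outside my three calibrated peaks, some too involatile for GC. These data don't identify which route dominates.

Trapping in the cells is therefore not a credible main explanation. I'll keep the work-up, report lactol yield as measured without correcting it upwards, and list the 20% as unaccounted for, most likely unmeasured side products.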